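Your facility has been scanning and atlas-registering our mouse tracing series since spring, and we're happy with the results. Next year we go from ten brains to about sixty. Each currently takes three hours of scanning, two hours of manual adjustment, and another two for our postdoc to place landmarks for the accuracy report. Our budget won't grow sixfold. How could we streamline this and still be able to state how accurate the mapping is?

I'd measure accuracy on a subset and give every brain a brief quality check. At seven hours each, sixty brains would take 420 hours, and the landmarks are the easiest part to cut.

Have your postdoc landmark about twelve brains, chosen randomly within experimental groups and spread across the year. That takes 24 hours instead of 120. Keep those points separate from any used for fitting, and choose the brains after adjustment so they get no special care. Report median and 95th percentile error, with confidence intervals calculated by resampling whole brains.

Label this as combined marking and registration error. Marking error can dominate, and repeat marking misses consistent mistakes. To estimate each, have us register one stack simulated from the atlas with known transforms, and your postdoc landmark it blind. Report both alongside, treating the simulated registration error as optimistic.

Next, use the existing ten to test shortcuts, since their landmarks are already placed. Compare automatic registration alone, thirty minutes of adjustment, and the full two hours. Check overlays too, since marking error can hide differences. If thirty minutes holds up in your target regions, you save another 90 hours.

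For scanning, unattended overnight batches help if staff time drives the cost. If instrument time does, try alternate sections or lower magnification, keeping full resolution for fine axons and small nuclei. Subsampling the existing scans will show whether your conclusions change.

Allow ten minutes per brain to inspect overlays against criteria agreed beforehand, with full adjustment for failures. That comes to about 245 hours plus rework and the simulated stack, before any scanning savings. Validate a few extra brains whenever the protocol changes.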